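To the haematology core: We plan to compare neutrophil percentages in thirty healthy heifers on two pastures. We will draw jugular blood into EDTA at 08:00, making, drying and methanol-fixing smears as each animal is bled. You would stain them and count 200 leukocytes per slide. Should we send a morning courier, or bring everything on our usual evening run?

Reply: A day's wait matters when something in a specimen remains able to react. Mouse blood on ice, for example, can lose arginine, probably to an enzyme that is still working. Likewise, neutrophils in refrigerated cattle blood continue into apoptosis, which is why live-cell assays need isolation within three hours.

That process requires living cells, and your slides will have none. Drying and methanol fixation at collection stop the cells' activity and preserve their appearance, so we will see the same population in the evening as in the morning. Use your usual run. Bring the slides in an ordinary slide box, and we will stain and count them together.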